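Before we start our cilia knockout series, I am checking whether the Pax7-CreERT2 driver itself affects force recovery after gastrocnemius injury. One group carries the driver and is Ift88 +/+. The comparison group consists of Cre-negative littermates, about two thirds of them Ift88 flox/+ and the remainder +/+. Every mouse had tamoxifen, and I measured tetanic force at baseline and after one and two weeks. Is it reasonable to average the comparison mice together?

It is reasonable. Flox/+ mice become a partial-loss group when Cre deletes one Ift88 copy in their muscle stem cells. That can reduce cilia and weaken repair, so using them as controls would shrink an apparent deficit. Your flox/+ animals are Cre-negative, however, and tamoxifen alone deletes nothing. Every mouse in this experiment has two functional copies. Pool the comparison mice, normalize force to each animal's baseline, and compare them with the driver carriers at both times. The difference estimates the effect of carrying the driver under tamoxifen treatment.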